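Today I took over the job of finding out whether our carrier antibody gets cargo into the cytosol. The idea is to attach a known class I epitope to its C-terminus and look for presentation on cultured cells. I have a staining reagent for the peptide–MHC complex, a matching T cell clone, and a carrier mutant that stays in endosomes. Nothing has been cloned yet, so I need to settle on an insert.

What would force this signal to depend on the cytosol? It has to be the proteasome making the epitope's C-terminus. If I place the stop codon right after the anchor residue, I have done that job myself, and the fusion can load surface MHC directly. My mutant would expose the problem without curing it.

So I will bury the epitope between about 15 native residues upstream and 13–16 downstream. A token tail will not do, because fewer than seven residues may leave nothing presented even after delivery. These figures rest on a single epitope and carrier, so I will build several tails.

Each goes onto cells at about 4 µM for staining, cold (4 °C, 3 hours) and warm (37 °C, 18 hours). The strongest warm-only construct wins.

Its signal should then fall to background with the mutant or with HLA-matched cells lacking the receptor, and drop substantially without TAP. Blocking the proteasome, ERAP1 or ER-to-Golgi traffic should almost eliminate my clone's interferon-gamma while leaving its response to pulsed peptide intact.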